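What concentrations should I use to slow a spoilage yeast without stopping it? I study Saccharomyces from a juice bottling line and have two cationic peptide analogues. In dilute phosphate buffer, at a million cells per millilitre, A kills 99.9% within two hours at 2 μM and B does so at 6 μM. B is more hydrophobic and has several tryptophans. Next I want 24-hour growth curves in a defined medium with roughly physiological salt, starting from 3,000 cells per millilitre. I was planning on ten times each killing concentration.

**Best answer:** Dose them separately, because 60 μM of B could stop growth altogether. Hydrophobic, tryptophan-rich peptides may be only modestly weakened by salt. Your smaller inoculum, longer exposure and gentler endpoint can cancel that loss, so B's useful dose may lie below 6 μM. A could need tens of times its buffer value for full inhibition, despite looking stronger now.

Run twofold dilutions from about 0.4 to 100 μM in your final medium, at your planned density and duration. Use XTT reduction to find each IC90, the concentration that lowers metabolic activity by 90%. Start at one quarter to one half of that.

If you cannot run a pilot, try 1.5 to 3 μM for B and 16 to 30 μM for A. These are guesses, and checking which peptide still kills in phosphate-buffered saline would strengthen them. The reasoning rests on limited Candida evidence, so run a dilution plate alongside your yeast. Look for substantial growth, below that of controls, with mostly intact membranes.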